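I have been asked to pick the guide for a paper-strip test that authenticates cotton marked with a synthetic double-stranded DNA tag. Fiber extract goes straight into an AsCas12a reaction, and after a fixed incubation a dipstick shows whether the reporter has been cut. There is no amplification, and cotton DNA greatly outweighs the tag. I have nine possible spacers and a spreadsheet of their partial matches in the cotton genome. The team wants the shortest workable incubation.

My instinct is to take the fewest matches, but that ignores how long each might hold the enzyme. Even with equally frequent decoys (a PAM plus a matching seed), background DNA slows guides by severalfold different amounts. A dipstick depends on that same search. So I will read the eight guide bases next to the PAM, favor about five or more purines, then low GC, and avoid pyrimidine-rich seeds, especially uracil-rich ones. This is only a tendency, so I will time my favorites in cotton extract before committing.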